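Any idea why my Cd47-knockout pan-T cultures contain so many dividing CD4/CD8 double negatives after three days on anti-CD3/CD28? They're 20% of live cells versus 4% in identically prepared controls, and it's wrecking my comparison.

I'd first suspect immature NK cells carried through the isolation. They can lack the CD49b, CD11b and B220 that many pan-T kits use to remove NK cells, and Cd47-knockout spleens tend to contain more of them, so identical preparation doesn't guarantee identical purity. They then divide, probably on IL-2 made by your T cells, and knockout NK cells can divide more.

Stain freshly enriched and day-three cells from both genotypes for CD3, TCRβ, TCRγδ, NK1.1 (NKp46 and CD122 in BALB/c), CD4, CD8 and viability to separate these possibilities:

1. NK carryover would be NK-marker positive and TCR negative, though precursors may show only CD122. Try adding biotinylated anti-NK1.1 for both genotypes if compatible, then recheck purity, since it spares those precursors and also removes NKT cells. Extra anti-CD49b won't catch the immature cells. Scale reagents to the actual cell count, since larger spleens can overload the separation.

2. Gamma delta or NKT cells can survive pan-T selection and respond directly to anti-CD3. TCRγδ identifies the former and a loaded CD1d tetramer identifies invariant NKT cells. Separate CD4 and CD8 isolations should remove most of these double negatives.

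3. Conventional T cells may have downregulated their coreceptors. Suspect this if the cells are TCRβ positive and appear only during culture, and confirm by culturing sorted CD4 and CD8 cells.

Stimulation lowers surface TCR, so check intracellular CD3 before calling anything a non-T cell.

For your existing data, compare proliferation within the CD4 and CD8 gates. That fixes the denominator, although the extra cells could still affect their neighbors through cytokines. Next time, plate equal numbers of live CD3-positive cells. If better depletion doesn't solve it, sort naive CD4 and CD8 cells from both genotypes.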